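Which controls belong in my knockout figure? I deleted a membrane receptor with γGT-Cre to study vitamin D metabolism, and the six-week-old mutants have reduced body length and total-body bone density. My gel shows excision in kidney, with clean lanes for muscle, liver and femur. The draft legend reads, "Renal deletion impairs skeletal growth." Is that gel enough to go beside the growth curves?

Most people let one femur represent the skeleton, but γGT-Cre can leave long bone negative while recombining in spine, which contributes to both your measurements. Add lumbosacral spine lanes from several mutants. Also compare tail curling and radiographic vertebral wedging or fusion between genotypes, including mice that look normal. Support for this concern is limited, and your cross may be unaffected. If spine shows excision, those growth curves and density values could partly reflect local defects, so show limb measurements separately, with mineral and hormone data, before claiming a renal cause.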